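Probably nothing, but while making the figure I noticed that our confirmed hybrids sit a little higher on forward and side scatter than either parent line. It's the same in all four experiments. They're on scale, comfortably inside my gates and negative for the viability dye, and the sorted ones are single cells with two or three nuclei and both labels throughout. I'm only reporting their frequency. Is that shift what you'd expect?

Yes, that's just what you'd expect. A hybrid contains the cytoplasm, organelles and nuclei of two or three cells, so it is larger and more complex inside than either parent, which raises forward and side scatter. A modest shift is normal, since doubling a cell's volume only increases its diameter by about 26%.

Your hybrids are viable, inside the gates and confirmed as single cells after sorting, so the shift doesn't affect the frequency you're reporting. Go ahead with the figure as it is.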